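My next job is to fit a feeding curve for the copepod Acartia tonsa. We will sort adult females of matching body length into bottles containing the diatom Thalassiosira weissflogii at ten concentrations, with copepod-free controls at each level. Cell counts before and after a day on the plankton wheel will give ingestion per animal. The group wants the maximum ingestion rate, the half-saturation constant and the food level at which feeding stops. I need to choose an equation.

A feeding threshold measured in bottles describes the grazer that was in them, and it need not hold for grazers of other sizes. That matters when a model applies one value to everything from flagellates to copepods. In one California Current plankton model, doing so leaves diatoms last in biomass, whereas they dominate the coast once the threshold follows 0.012·V^0.27 mmol C/m³, with grazer volume V in µm³.

Do I need a volume term, then? Our animals are all adult females of the same length. With only one V, any size rule collapses to a constant, and I could not estimate an exponent from these bottles anyway. Nothing is being shared between small and large grazers, and I can measure this animal's threshold directly.

The ordinary curve will do: I = Imax·X/(X + k), with X = max(F − T, 0). Here I is ingestion, F is mean food concentration, T is the threshold and k is the half-saturation constant above it. I will put several food levels near the low end, correct for algal growth using the controls, and fit a single T along with Imax and k.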